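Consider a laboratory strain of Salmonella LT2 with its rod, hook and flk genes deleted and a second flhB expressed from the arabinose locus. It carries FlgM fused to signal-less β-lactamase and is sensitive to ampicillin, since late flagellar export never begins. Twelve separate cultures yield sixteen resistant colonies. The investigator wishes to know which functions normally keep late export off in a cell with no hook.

A search confined to switch regulators and ruler-measured structures would overlook the two likeliest genes, secY and fliQ.

First establish the route of export by deleting fliP in each isolate and retesting resistance. With common flhB mutants masked, roughly half may remain resistant, chiefly because prl alleles of secY let Sec carry the unaltered reporter. Sequence secY in these, and check for deletions that attach the flgA signal peptide to the fusion.

Where resistance disappears, sequence fliQ, fliP and fliR. Partial defects in this pore allow FliK to trigger the switch without anything to measure. Confirm that deleting fliK and restoring flk each abolish late export. Then determine ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless cells. These usually fall, though not always. Should one recessive allele keep appearing, add its wild-type gene and repeat the selection.

Slower passage of FliK is the probable explanation, but remains an inference. The proportions are also loosely established, so count the classes in your own collection.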